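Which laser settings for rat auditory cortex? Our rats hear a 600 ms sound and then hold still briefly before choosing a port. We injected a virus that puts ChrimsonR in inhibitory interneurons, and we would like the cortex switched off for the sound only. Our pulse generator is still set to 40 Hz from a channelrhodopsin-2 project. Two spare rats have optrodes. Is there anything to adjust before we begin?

Yes, try about 10 Hz, with 2 ms pulses at 2 mW. Cortex can recover far more slowly than opsin and GABA-A kinetics suggest, so 40 Hz may silence the hold period too. These settings rest on limited mouse evidence, so compare 5, 10, 20 and 40 Hz in your spare rats while they are awake. For suppressed units, compute 1 − (train firing / baseline firing) and time the recovery. Keep the slowest train that scores nearly 1, provided firing returns very early in the hold.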